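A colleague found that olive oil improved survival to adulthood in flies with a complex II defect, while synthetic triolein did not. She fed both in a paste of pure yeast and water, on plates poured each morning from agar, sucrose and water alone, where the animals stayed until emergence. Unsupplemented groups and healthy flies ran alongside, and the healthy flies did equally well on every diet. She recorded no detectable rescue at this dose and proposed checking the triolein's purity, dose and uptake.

A hasty review would blame the medium and cost her a generation of flies on a needless control. That worry belongs to food or agar containing a mitochondrial stressor such as the preservative nipagin. Limited evidence suggests that it can hide a synthetic supplement's benefit even while the natural source rescues, and one then tests mutants and healthy animals with and without it. Her animals met only yeast, agar, sucrose, water and the test fats. There is no preservative to remove, so her reading stands and her proposal should go ahead.

1. She should report triolein survival minus unsupplemented survival with a confidence interval, treating plates as replicates. The upper limit shows how much benefit might have gone undetected.

2. She should confirm the identity and purity of the triolein, including whether it has oxidized in storage, and replace a doubtful lot.

3. She should test doses below and above the amount that the oil supplies, retaining the oil, plain paste and healthy flies as controls. Five independent plates of 25 first instars per condition make a reasonable start, with more if variation demands it. Plates should remain fresh, and any microbial growth should be noted.

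4. She should check that larvae eat and absorb the fat. Dye in the paste can show feeding, and a labeled lipid traced into tissues outside the gut can show uptake. Reformulation makes sense if delivery proves poor.

5. If pure, absorbed triolein still does nothing, she should test other fractions of the oil, alone and combined with it, because the activity may lie elsewhere or require several components.

Any preparation that beats its matched control can be called sufficient under those conditions. She should compare it directly with olive oil before saying that it accounts for the whole rescue.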